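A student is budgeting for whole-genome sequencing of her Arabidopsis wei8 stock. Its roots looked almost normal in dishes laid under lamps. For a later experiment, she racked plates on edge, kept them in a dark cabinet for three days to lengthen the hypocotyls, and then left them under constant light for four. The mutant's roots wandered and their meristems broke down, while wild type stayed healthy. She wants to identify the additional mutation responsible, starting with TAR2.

1. Does this phenotype require another mutation?

No. Vertical growth with three dark days and then four light days can make wei8 alone show defects usually associated with wei8 tar2. Flat, continuously lit plates conceal its auxin shortage.

2. What should precede sequencing?

She should grow her stock, verified wei8 and wild type together under both regimes, comparing root direction and stained meristems. Evidence for the enhancement is narrow, so this local check matters.

3. What would justify the expense?

A reproducible, heritable difference from verified wei8 on shared plates would justify it.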